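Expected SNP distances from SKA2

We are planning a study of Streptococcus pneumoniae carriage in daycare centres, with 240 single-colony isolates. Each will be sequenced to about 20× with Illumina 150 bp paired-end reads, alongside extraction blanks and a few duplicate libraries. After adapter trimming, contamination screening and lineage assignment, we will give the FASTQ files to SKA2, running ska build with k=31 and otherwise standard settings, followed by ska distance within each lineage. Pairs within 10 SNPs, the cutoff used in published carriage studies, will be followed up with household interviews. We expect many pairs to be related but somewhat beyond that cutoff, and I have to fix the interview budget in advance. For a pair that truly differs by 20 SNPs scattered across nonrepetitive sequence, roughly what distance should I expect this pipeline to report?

At 20× read depth, SKA2 has less coverage to work with than you might think. A 150 bp read contains 120 31-mers, so you have about 16× k-mer coverage, and less if adapter trimming shortens the reads. A SNP is counted only when its split k-mer survives filtering in both isolates.

As I recall the defaults, a k-mer needs five observations, and the strict quality filter requires Q20 across the whole k-mer. These settings suppress sequencing errors, but they also discard real sequence, since one poor base disqualifies up to 31 overlapping k-mers. A site lost from either isolate adds nothing to the SNP distance.

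For a rough calculation, assume Poisson coverage and independently scattered poor bases. With 1% of bases below Q20, usable coverage is about 12× and you recover 19 or 20 of your SNPs. At 2%, it is about 8.5×, each isolate retains 93% of sites, and you recover about 17. At 3%, it is about 6×, each retains roughly three quarters, and you recover about 11. Real poor bases cluster, which helps, while uneven coverage and libraries below 20× hurt.

Other explanations for a wrong distance matter less here. Scattered SNPs will rarely disrupt each other's flanks, you have excluded repeats, and single colonies with contamination screening make mixtures unlikely. Your controls would not readily reveal the undercount, though. Blanks test contamination, and duplicate libraries can be zero SNPs apart even when both are missing many sites.

My working expectation would be around 15, with clean libraries close to 20 and weaker pairs at 10 or below. I am confident about the downward bias, but much less sure of its size without your reads. Because many of your pairs lie just beyond the cutoff, even a modest loss could add a lot of interviews.

I would build with the minimum count lowered to 3 and the quality filter applied only to the middle base. Before fixing the budget, sequence a few related isolates deeply and downsample them to your expected depths, to confirm that those settings recover their distances without adding false SNPs.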